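Can adding more of an essential ingredient spoil a product?

Tiny gel beads can be made by curing flowing droplets with light. They need an initiator, but a generous dose of one initiator powder gives small, uneven beads. The powder is mostly surfactant, which probably turns orderly dripping into a jet.

Likewise, certain polymers are hardened with a short, two-ended linker. A surplus makes them soften at a lower temperature, probably because linkers attached at one end curl into rings and waste attachment sites.

The chemistries differ, but each ingredient has a best dose, which cannot be recognised by trying only a large one.

Exercise.

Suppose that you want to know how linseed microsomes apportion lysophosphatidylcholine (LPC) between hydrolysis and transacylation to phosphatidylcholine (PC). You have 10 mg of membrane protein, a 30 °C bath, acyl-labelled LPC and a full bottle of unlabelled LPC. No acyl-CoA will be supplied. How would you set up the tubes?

Solution. The plentiful reactant invites generosity, yet its amount may change what forms. LPC corresponds to the powder or linker, and PC to the well-made material. In safflower microsomes, a large excess can give mainly free fatty acid. That effect is unexplained and sparsely documented, but if linseed shares it, you would underestimate transacylation.

Let the membranes' own LPC content set the dose. Measure it by thin-layer and gas chromatography, since safflower's 14 nmol/mg may not apply. If a tube contains E nmol, add an amount A equal to or just below E, and check the split at 0.5, 1, 2 and 5 times E. Score labelled diacylglycerol as probable transacylation product. When converting counts to nanomoles, use the stock specific activity multiplied by A/(A + E).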